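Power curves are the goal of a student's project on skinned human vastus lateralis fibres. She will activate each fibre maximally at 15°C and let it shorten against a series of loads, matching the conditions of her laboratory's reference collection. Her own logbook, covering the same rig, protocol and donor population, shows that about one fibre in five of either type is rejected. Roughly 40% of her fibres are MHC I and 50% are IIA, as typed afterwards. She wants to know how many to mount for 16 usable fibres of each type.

Loss estimates become misleading when they are borrowed from a different protocol. For instance, fast fibres' reputation for heat damage greatly overstates losses during three minutes at 37°C with glutaraldehyde-fixed ends, a first activation at 15°C and tiny oscillations. Here the rejection fraction comes from the very procedure she will repeat, and the reference collection sets the temperature. Nothing is being extrapolated, so the ordinary calculation applies.

Mounting N fibres produces, on average, Np fibres of a type whose share is p. Quality checks then remove a fraction f, leaving Np(1 − f). Setting that equal to the target n gives N = n/[p(1 − f)].

For MHC I, this is 16/(0.40 × 0.80), or 50 fibres. For IIA, it is 16/(0.50 × 0.80), or 40. Both types come from the same pool, so the larger requirement decides the total.

She should plan on 50 fibres at 15°C, using her logged rejection fraction. Because that meets the slow-fibre target only on average, she should run gels in batches and add fibres if she falls short.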